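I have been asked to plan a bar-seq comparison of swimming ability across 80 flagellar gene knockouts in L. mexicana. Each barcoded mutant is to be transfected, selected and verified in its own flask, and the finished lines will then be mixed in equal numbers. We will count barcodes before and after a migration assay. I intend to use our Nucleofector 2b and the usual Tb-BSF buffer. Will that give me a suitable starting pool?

Transfection yield limits a pool when many variants go in together and each needs hundreds of independent integrants. For large Cas12a libraries at 18S in this species, I would use the Lonza Basic Parasite kit protocol for its roughly 20-fold higher yield.

My mutants, though, meet only after they are finished. Each barcode's share depends on how many cells I pipette into the mixture, and each transfection only has to yield its own line. I will make the knockouts in Tb-BSF, count the cultures and combine them equally.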